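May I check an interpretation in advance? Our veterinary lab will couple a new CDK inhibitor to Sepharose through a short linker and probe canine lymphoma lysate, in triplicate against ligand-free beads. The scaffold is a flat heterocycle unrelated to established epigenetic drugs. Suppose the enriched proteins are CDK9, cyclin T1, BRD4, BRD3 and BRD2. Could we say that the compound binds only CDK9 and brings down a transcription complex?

That conclusion rests on having a plausible indirect route and seeing no structural reason for a direct one. Neither excludes direct binding. Pockets accept more shapes than we recognize by eye, and a protein's partner can be present without having carried it. When several relatives appear, including ones without the means to attach to that partner, something they share is the better suspect.

In your list, BRD4 has the C-terminal motif that recruits CDK9-cyclin T. BRD2 and BRD3 don't, but all three have bromodomains. Calling them a complex could overstate selectivity, and you might later credit CDK9 with effects on lymphoma cells that come from bromodomain inhibition.

A wide range of kinase-inhibitor beads, from VI16743 to linkable dasatinib, enrich these three together. Your compound and canine lysate are untested, but the same pattern would justify writing "putative direct binders, probably through their bromodomains; indirect capture not excluded". CDK9's presence and the scaffold's lack of a familiar acetyl-lysine mimic shouldn't change that wording.

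Before claiming selectivity, run separate dose series of your free compound, a BET bromodomain inhibitor and MgATP. The first establishes only specificity. Direct binding is supported if the second removes the BRD proteins and they remain when the third removes CDK9.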